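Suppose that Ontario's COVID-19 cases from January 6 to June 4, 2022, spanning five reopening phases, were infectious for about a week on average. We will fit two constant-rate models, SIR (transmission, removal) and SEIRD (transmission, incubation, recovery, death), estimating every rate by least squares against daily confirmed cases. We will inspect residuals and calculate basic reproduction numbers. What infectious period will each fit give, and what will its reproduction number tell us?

The fitted quantity is confirmed cases, so confirmation itself needs examining. Ontario restricted PCR eligibility just before this window, leaving most infections uncounted. Treating the counts as all infections therefore hides most susceptible depletion. Reporting delays also blur timing, but a few days matter little by comparison.

The larger difficulty is separating the rates. In SIR, cases grow or decline at the transmission rate times the susceptible fraction, minus the removal rate. With little apparent depletion, the curve mainly fixes that difference. For illustration, a 3% daily decline fits a seven-day infectious period with an effective reproduction number of 0.79, or a two-day period with 0.94. Fixing the initial infectious count can select one pair, but only by assumption. SEIRD adds an incubation trade-off, and cases alone cannot separate recovery from death.

Least squares also weights the large January counts most heavily. The window contains the BA.1 decline and the spring BA.2 wave, and neither constant-rate model can fall and then rebound. The rates will distort to compromise, leaving a spring hump in the residuals.

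Neither fit can therefore be expected to recover one week. Each period will depend on initial conditions and bounds, and could be biologically absurd. With a nearly fully susceptible starting population, the reproduction number will probably be near or below one, summarizing the overall decline rather than Omicron's intrinsic transmissibility. A better analysis would fix the durations from independent evidence, allow for immunity and underreporting, and estimate a time-varying effective reproduction number.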